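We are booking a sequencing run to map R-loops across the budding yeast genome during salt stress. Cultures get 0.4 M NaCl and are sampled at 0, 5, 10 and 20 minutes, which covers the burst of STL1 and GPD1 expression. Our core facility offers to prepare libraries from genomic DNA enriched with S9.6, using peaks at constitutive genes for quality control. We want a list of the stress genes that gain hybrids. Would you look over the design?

DRIP-seq is the standard choice, but it could pass that quality check while missing the genes you care about. Hybrids at abruptly induced loci may not persist through extraction and digestion, and extra reads cannot recover material lost before the pull-down.

Build the libraries from R-ChIP instead. Put FLAG-tagged RNase H1 under a tet-off promoter and remove doxycycline 16 hours ahead. Most importantly, fix each time point in its medium, at culture temperature, with 1% formaldehyde for ten minutes. Only then quench, pellet, lyse, shear and capture with anti-FLAG agarose. Fixation takes time, so treat closely spaced points as approximate.

Sequence inputs and a salt-treated empty-vector series too, since newly active genes generate false peaks. List a gene when it rises over time zero and exceeds the matching vector sample and intergenic background. Avoid scaling to constitutive genes, which stress can repress.

These peaks mark enzyme occupancy, a proxy for hybrids, and a genome-wide advantage is unproven. Pilot both methods by qPCR at STL1 before paying for the run.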